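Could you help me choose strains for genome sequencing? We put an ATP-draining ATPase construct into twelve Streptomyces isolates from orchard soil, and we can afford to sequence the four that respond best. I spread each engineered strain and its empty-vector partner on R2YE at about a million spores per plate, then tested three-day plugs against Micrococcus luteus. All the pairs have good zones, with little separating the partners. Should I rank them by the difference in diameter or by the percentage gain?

Replate before ranking. Crowding can itself trigger antibiotic production, probably through starvation, so your controls may already be switched on, hiding the best responders. By 10⁵ spores per plate, zones can match even when the chemistry differs.

Compare each pair at about 10³ viable spores per plate by spreading 100 µL of 10⁴ per mL. Findings on density vary between laboratories, so add 10⁴ and 10⁵ plates to check where each control becomes active. Choose your four under conditions giving reproducible growth and small control zones, and compare extracts by LC-MS before calling any isolate unresponsive.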